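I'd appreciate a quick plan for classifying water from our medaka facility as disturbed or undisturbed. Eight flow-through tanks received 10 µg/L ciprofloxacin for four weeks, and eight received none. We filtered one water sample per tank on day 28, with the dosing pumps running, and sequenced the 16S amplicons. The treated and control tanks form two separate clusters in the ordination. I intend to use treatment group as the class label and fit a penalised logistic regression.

Tank water can lose a low-dose antibiotic signal within a week of washout, even while fish skin stays altered, and the signal can take two weeks to emerge. Treatment labels therefore become unreliable for samples taken early in exposure or after it ends.

Yours all come from the fourth week of ongoing dosing and already separate from same-day controls, so use treatment group as planned. Label the eight treated samples disturbed and the eight controls undisturbed. Fit the regression with cross-validation by tank, keeping feature selection and tuning inside the training folds.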